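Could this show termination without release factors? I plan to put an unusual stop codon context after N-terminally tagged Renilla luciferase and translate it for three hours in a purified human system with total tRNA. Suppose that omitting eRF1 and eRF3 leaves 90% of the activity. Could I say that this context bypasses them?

Best answer: You're removing one mechanism and measuring only output, which a second mechanism can keep up. Two proteases clip annexin A2 into nearly identical fragments, for instance, so inhibiting either can seem to do little. Your second mechanism is probably mismatched tRNA decoding the stop, and you would be crediting its work to your special context.

Even ordinary stops can give nearly full activity after hours without release factors, apparently through readthrough. Other labs' results vary, so test an ordinary stop in the same mixture. Blot both constructs for the tag, with and without the factors, and treat aliquots with RNase A. Before claiming independence, require longer, RNase-resistant products from the ordinary stop on omission, while your construct yields undiminished amounts of normally sized, released protein and no longer products.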